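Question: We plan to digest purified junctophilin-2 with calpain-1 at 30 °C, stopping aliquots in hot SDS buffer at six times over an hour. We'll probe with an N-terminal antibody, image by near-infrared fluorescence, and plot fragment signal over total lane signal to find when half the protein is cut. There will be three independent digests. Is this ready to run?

Best answer: Your plot puts a starting material and its products on one scale, using a single detector. Whenever a detector responds more to the product, a reaction seems further along than it is, and when it responds less, the reaction seems to lag. A linear imager faithfully records either distortion.

Your detector is the antibody. With junctophilin-2, an N-terminal antibody can favour short fragments over large forms. If yours does, the curve will cross 50% early and you'll overestimate the rate. The evidence is qualitative and the cause unknown, so I can't say by how much.

Carrying the same epitope doesn't make fragments blot equally, even on a denaturing gel, so add an independent readout first. Split each aliquot between the blot and a Coomassie gel, keeping both in their linear ranges. Identify the bands by mass spectrometry, and divide each stain intensity by the mass calculated from its sequence, since migration can mislead. Now compare these approximate molar shares with the blot shares, counting only forms that retain the N terminus. If they agree within error, keep your plan. If not, take the half-time from the stain.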